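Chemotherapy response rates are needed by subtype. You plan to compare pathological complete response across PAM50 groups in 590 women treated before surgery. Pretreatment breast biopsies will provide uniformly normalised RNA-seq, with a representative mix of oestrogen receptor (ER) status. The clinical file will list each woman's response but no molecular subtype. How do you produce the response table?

Recentre on the average of within-class averages (AWCA) and reclassify before you count any responses.

The usual single classification centres on a random ER-matched subset. In RNA-seq, about 5% of calls differ from one such draw to another, even with hundreds of reference tumours. The women who move are those whose tumours nearly tie between two centroids, and each takes her outcome into a different row of your table. AWCA reduces the disagreement in calls to about 1–2%, so the membership of each row depends much less on the draw.

1. Set aside the normalised log2 matrix of the 50 genes, because both passes start from it.
2. Randomly choose a starting subset of at least 50–100 tumours in a 60/40 ratio, such as 90 ER-positive and 60 ER-negative. Subtract its gene medians from every biopsy.
3. Correlate each centred biopsy with the PAM50 centroids by Spearman's method, and take the highest as a temporary label.
4. Using all 590 biopsies in the original matrix, calculate every gene's mean under each temporary label.
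5. Calculate each gene's reference as (Luminal A mean + Luminal B mean + HER2-enriched mean + Basal-like mean + Normal-like mean)/5. If Normal-like is scarce, drop that term and divide by 4. Do not weight by group size.
6. Subtract this reference from the original matrix and repeat the Spearman assignment to obtain final labels.
7. Flag biopsies with nearly equal first and second correlations. Save the reference for any later biopsies quantified and normalised identically.

Now join the final labels to the clinical file. For each subtype, divide the number of complete responses by the number of women, and report that rate with its confidence interval and the number of flagged near-ties in the group.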